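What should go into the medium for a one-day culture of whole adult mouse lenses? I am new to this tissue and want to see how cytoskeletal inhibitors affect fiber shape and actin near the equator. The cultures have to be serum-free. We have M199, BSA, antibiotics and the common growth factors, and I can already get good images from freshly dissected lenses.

Most people would reach for 100 ng/mL FGF2, as used to differentiate explants. For whole lenses, add just 1 ng/mL to your supplemented M199. As little as 5 ng/mL can crowd basal tips and damp protrusions enough to obscure an inhibitor's effect, while leaving it out produces spikes and stress fibers.

The evidence is mainly visual, so compare controls with your fresh lenses. If they differ, try 0, 0.5, 1 and 5 ng/mL and keep the closest match. Question customary drug doses too: (S)-nitro-blebbistatin is usable at 40 µM but distorts fibers at 50 µM.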